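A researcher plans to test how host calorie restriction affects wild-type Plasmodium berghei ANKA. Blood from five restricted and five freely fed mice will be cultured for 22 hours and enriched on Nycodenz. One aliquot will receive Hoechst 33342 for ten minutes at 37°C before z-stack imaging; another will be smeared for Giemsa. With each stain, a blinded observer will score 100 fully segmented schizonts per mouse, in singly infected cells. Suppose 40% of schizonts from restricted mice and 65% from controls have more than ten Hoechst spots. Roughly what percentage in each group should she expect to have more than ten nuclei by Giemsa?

The percentages will carry over if a Hoechst spot and a Giemsa nucleus are the same object, counted in the same population of cells. Both aliquots come from one enriched culture, so any selection by Nycodenz is shared. What remains is whether either stain adds or loses objects often enough to move schizonts across the boundary between ten and eleven.

First, Hoechst reports DNA, and the parasite also carries mitochondrial and apicoplast genomes. Both are rich in the AT sequences that the dye favours, but so is the nuclear genome, and it contains vastly more DNA. At exposures suited to nuclei, the organelles should not register as comparable spots. The host cell could contribute too, since P. berghei prefers reticulocytes and mouse red cells sometimes retain Howell-Jolly bodies. However, reticulocyte RNA stains weakly with Hoechst, and the uncommon nuclear remnant would change the classification only where the parasite had exactly ten nuclei.

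Next comes maturity. If restriction slowed development, lobed or dividing nuclei might be counted differently by the two methods. Scoring only fully segmented schizonts removes most of that ambiguity, and P. berghei helps by generally remaining unruptured in static culture. Each merozoite then has one compact nucleus, while excluding multiple infections prevents two broods from being added together. Ten minutes in dye is too brief to change their number.

Finally, the geometry differs. A z-stack can merge neighbours along the optical axis, whereas a smear spreads them out but can leave some overlapping or obscured by haemozoin. At segmentation, though, the pigment is gathered into a clump distinguishable from purple chromatin, and nuclei roughly a micrometre across are ordinarily countable either way. Occasional miscounts give no grounds for a directional correction. Sampling 500 schizonts per group contributes a standard error of about two percentage points for each stain.

She can therefore expect, with reasonable confidence, about 40% in restricted mice and 65% in controls by Giemsa, give or take several points.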